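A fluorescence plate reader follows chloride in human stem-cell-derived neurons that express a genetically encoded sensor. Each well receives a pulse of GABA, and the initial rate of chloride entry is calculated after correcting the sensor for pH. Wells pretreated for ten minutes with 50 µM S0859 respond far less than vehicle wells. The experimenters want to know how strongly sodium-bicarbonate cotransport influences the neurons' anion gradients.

The usual analysis reads slower entry as a smaller gradient, which assumes that the channels open equally in every well. Yet 50 µM S0859 can extinguish postsynaptic GABA-A responses within minutes, even though glutamatergic currents survive.

Chloride entry is proportional to conductance multiplied by driving force, so one optical rate cannot determine both. The receptor current has the same form:

I = g(V − E_GABA).

Subtracting currents at two voltages cancels the reversal potential:

g = (I₂ − I₁)/(V₂ − V₁).

Thus the slope reports conductance, while gradients mainly move the zero crossing. The fraction blocked is 1 − g_drug/g_baseline.

To obtain it, patch sister neurons whole-cell with defined chloride, strong pH buffering and tetrodotoxin. Deliver 30 µM isoguvacine at several voltages before, during and after treatment, with vehicle as the rundown control. This check matters because the block has been little characterised.

If g declines, run wells with equally effective gabazine. A matching signal means receptor inhibition could suffice. Assign the effect to transport only if a knockdown, confirmed by pH recovery, reproduces it with g preserved.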